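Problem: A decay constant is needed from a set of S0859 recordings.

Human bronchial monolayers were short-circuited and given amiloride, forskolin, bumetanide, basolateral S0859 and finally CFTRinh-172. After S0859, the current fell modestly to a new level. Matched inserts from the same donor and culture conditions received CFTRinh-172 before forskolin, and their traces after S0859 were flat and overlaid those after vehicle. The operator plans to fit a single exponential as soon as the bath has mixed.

Assessment: The planned fit is appropriate.

Early fitting goes wrong when S0859 evokes a short-lived increase in current ahead of the decline, as it can in human bronchial cultures. That increase is sensitive to CaCCinh-A01 and is provisionally attributed to calcium-activated chloride channels. Where present, it produces a false delay and has to be excluded, suppressed or subtracted. It survives CFTR block, however, so it would have appeared in the matched inserts. Their S0859 and vehicle traces coincide, which leaves nothing to correct.

Procedure:

1. Confirm that each trace had levelled off after bumetanide. Average the stable stretch just before S0859 and call it I₀.
2. Set time zero at S0859 addition. Select the data from the end of mixing through the new plateau, stopping before CFTRinh-172.
3. Fit I(t) = I∞ + A·exp(−t/τ) to each insert by nonlinear least squares. Here I∞ is the level reached under S0859, A is the amplitude of the decay and τ is its time constant.
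4. Inspect the residuals for systematic curvature, and repeat the fit with a slightly later start. A stable τ supports the single exponential.
5. Take the current after CFTRinh-172 as Iz, the level of zero CFTR current. The fraction of post-bumetanide CFTR current removed by S0859 is (I₀ − I∞)/(I₀ − Iz).
6. Summarize τ and fractional inhibition across inserts, and show the matched controls alongside them.

There is no reason to rerun these monolayers with CaCCinh-A01, which could itself reduce CFTR current. Subtracting a flat control would only add noise, and trimming more of the early trace would waste the points that best constrain τ.

Interpretation: Describe τ as an apparent time constant, because it includes the time S0859 takes to reach its target. The current left at the plateau may still depend on bicarbonate, which carbonic anhydrase continues to supply. Repeat the matched control if the culture conditions change.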